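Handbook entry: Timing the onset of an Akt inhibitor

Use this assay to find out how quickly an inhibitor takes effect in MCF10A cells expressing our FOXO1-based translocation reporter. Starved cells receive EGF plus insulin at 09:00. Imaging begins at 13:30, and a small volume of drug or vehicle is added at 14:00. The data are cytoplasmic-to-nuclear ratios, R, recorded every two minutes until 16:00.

1. Compare the stimulation and dosing times. For about an hour after starved cells receive these growth factors, part of the reporter's export is independent of Akt, and scoring must wait for a later, inhibitor-validated window. Here the drug arrives five hours after stimulation, when that transient is long over.
2. Keep every frame after dosing. The waiting period runs from growth factor addition, and adding an inhibitor does not restart it. Dropping an hour here would discard the decline you want to time.
3. Use each cell's median R from 13:30 to 14:00 as its starting level, because cells sit at different plateaus.
4. End any dividing cell's trace about 75 minutes before its mitotic drop, so that a shape change is not mistaken for drug action.
5. Report the time at which R has fallen halfway from its starting level to its final stable level. This includes both drug action and the reporter's return to the nucleus.
6. Check that vehicle wells stay elevated, since handling or drift could otherwise explain a decline.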